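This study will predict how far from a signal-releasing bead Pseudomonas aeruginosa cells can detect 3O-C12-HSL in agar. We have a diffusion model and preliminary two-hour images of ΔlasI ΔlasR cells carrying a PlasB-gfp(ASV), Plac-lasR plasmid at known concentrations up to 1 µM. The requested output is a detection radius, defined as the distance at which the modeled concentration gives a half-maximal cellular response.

Ordinarily we would normalize these images to 1 µM, but missing receptor activity, early imaging or incomplete saturation could invalidate the radius. Because Plac-lasR can fail, we will recalibrate in lasR-intact ΔlasI cells unless the double mutant demonstrably induces. Imaging will continue for at least six hours, roughly the half-life GFP(ASV) can have here. We will test solvent and log-spaced doses from 1 nM to at least 10 µM, establish the plateau, and densely sample the midpoint that sets the radius. Reports vary, so these checks must precede modeling.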